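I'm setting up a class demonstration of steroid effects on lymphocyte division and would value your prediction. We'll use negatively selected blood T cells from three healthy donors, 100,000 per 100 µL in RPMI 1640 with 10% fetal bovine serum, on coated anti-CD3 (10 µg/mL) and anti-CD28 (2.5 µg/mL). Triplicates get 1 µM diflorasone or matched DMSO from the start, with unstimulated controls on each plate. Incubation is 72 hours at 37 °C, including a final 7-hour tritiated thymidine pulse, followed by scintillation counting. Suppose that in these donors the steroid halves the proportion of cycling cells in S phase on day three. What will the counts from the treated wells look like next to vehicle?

The treated wells should give roughly half the vehicle counts, with both well above the unstimulated controls. If a donor's vehicle wells read, say, 60,000 cpm, I'd expect about 30,000 with diflorasone, or somewhat less if slower division has also left fewer cells by day three.

Thymidine goes into DNA as it is copied, so a seven-hour pulse mainly reports how many cells are in S phase during that window. Halve that number and you roughly halve the incorporation.

Could the steroid simply be killing cells, which would also lower the counts? Glucocorticoids readily kill immature thymocytes, but mature blood T cells are much less sensitive, and strong CD3 and CD28 signals protect them further. Death would have to be extensive to rival the S-phase effect you've specified, which is unlikely here, and a modest loss would only nudge the counts further down.

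Absolute counts will vary between donors, so average each triplicate and show the class each donor's treated value as a percentage of their own vehicle value.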